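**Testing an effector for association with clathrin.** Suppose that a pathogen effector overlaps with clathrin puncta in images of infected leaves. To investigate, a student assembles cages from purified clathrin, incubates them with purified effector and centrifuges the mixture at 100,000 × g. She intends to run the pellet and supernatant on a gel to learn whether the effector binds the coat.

The appropriate speed depends on what carries the clathrin. In infected leaf homogenates, effectors are best immunopurified from the 30,000 × g pellet, probably because plant clathrin remains on larger endosomal compartments. A mixture of purified proteins contains no such compartments, so the conventional high-speed pellet is the right one here.

Pellet the cages at 100,000 × g, load equivalent proportions of pellet and supernatant, and calculate the sedimented share of effector as pellet/(pellet + supernatant). Subtract the share that sediments without cages, and verify that the clathrin itself pelleted.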